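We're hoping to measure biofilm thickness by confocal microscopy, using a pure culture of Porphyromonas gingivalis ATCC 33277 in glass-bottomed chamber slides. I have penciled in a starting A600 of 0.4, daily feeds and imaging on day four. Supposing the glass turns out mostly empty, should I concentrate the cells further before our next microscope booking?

Test fewer cells first. On Thermanox coverslips, this strain alone can form less biofilm, or none, when seeded heavily, yet an A600 of 0.01 gives a plainly stainable one in three days. That may or may not carry over to four days on glass.

From the same culture, inoculate spare replicate chambers at final densities of 0.4 and 0.01. Match their feeding and rinsing, stain with crystal violet on day four, and subtract a chamber given only medium. If 0.4 leaves clearly less stain, try 0.01 for your next booking.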